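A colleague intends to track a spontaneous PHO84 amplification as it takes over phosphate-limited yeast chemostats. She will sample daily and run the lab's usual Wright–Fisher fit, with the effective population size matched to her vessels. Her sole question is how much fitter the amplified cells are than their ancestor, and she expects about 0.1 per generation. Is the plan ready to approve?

A sweep this strong would call for an explicit chemostat model if she wanted the amplification's formation rate, which Wright–Fisher overstates some three to five times in simulated chemostats. She is asking only about fitness, and Wright–Fisher estimates that correctly at this strength. She should count one generation per ln(2)/D, with D the dilution rate, let the formation rate float during fitting, and report the selection coefficient for each vessel. Nothing in her conclusion uses the fitted rate, so approve the plan as written.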